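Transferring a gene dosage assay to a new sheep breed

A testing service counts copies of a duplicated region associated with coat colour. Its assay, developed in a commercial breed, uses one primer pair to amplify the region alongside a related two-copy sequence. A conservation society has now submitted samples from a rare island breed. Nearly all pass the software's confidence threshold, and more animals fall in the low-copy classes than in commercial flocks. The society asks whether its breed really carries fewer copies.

The difference may be real, but these data cannot establish it. Primers that suit one breed may overlie a variant in another. An affected copy can fail entirely, leaving a reproducible integer that is one too low and passes the confidence threshold.

Type both breeds at about three sites in the region, preferably in functional sequence, using non-overlapping primer sites and different reference loci. Include high-confidence animals and rejected samples, since rejections can concentrate at high counts. Tabulate the signed differences between assays. If some island sheep read one lower only with the original primers, clone and sequence across those primer sites before combining results.

How often this happens cannot be borrowed from another breed. Estimate q for each as missed copies divided by total copies. For randomly distributed variants, an animal with N copies is undercounted with probability 1 − (1 − q)^N.

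Meanwhile, give the society the observed counts in the form "3 detected by this assay, 4 not excluded". Conclude that the breed has fewer copies only if the independent markers show it too.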